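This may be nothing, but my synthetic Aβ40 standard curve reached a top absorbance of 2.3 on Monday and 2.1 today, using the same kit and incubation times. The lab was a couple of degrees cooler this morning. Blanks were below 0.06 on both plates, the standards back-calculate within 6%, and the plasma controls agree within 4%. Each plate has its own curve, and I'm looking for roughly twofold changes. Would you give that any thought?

No, I wouldn't worry about it. A fall from 2.3 to 2.1 is about 9%, which is ordinary variation between ELISA plates. The cooler room could easily account for it, since both antibody binding and colour development slow a little at lower temperatures.

Because each plate has its own curve, a shift that affects standards and samples together largely cancels out. Your blanks are low, the standards fit well, and the plasma controls agreeing within 4% shows that the reported concentrations have held steady. That is far smaller than the twofold changes you're looking for, so keep both plates and carry on.

On cool mornings, just give the reagents a full 30 minutes to reach room temperature. I'd only look again if the top standard kept falling over successive runs or the controls moved out of range, and then I'd start with a fresh aliquot of standard.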